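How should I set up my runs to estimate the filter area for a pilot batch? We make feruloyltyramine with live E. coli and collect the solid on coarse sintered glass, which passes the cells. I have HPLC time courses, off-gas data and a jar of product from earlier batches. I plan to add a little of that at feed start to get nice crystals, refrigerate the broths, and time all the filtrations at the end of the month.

Change both plans first, or you may size the filter for clogging you caused yourself. Let the product supersaturate and nucleate unaided, then time each filtration on fresh broth. Pure or crude seed removes the dissolved-product spike but can clog the filter, without raising titer or preventing the temporary respiration drop. Refrigeration beyond two days also impairs filtration. Base your area estimate on volume filtered per unit area and time from fresh, unseeded runs. Evidence against seeding is thin, so judge any seeded run against an unseeded control by filtration time and recovery.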